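One cell, one sample tag, and a few stray reads of another tag: some programs report that as two cells stuck together. Deeper sequencing can make them discard more good cells this way, possibly because faint contamination begins to resemble a real second label.

My other reading was on young mouse cortex. Fluorescent spots marking nerve terminals can wander within minutes, so matching daily images scores a spot that merely moved as one lost and another formed. The mechanisms differ, but both analyses record any discrepancy as an event, and a misread minority of ordinary objects swells the total.

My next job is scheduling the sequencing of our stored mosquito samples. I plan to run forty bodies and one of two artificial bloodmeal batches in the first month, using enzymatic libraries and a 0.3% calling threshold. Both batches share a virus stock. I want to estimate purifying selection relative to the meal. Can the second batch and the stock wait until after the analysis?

I would be counting every faint disagreement as real without knowing how many arise in unchanged material. Across enough observations, even infrequent misreadings become a large count. An altered base would be my stray tag or wandering spot. If these are commoner in the meal, I would credit the mosquito with purging mutations that never existed. Thinning reads may help with tags, but it wouldn't change the fraction of damaged molecules.

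What I couldn't have deduced is that some bloodmeal batches carry extra low-frequency G>U calls, probably because blood oxidizes guanine. Enzymatic fragmentation comes too late to prevent that.

So both batches go in the first run, with stock if there's room. Before estimating selection, I'll match depths and tabulate all twelve substitutions in genome orientation for meals and bodies. If scattered G>U calls stand out in one meal, I'll take the unaffected meal or the stock as input.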